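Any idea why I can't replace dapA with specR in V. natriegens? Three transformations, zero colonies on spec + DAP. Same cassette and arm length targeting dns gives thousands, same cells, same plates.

Most likely the dapA mutants form but die, since dns shows that competence and selection work. Added DAP doesn't seem to rescue loss of DAP synthesis in V. natriegens, possibly because of poor uptake.

Supply dapA on a plasmid first, without the homology arms, and repeat the transformation beside an empty-vector control on DAP. Chromosomal replacements only with complementation point to inadequate DAP rescue, while none with either points to the construct or polarity. Also check these:

- If DAP is only in the plates, cells may lyse beforehand. Add it during DNA incubation and recovery.
- The plates may lack usable DAP, which dns doesn't test. Use fresh 1 mM DAP containing the meso isomer, added after cooling, and wait two days. An E. coli DAP auxotroph will check the batch.
- The construct may be faulty or disturb downstream bamC. Sequence it and preserve neighbouring coding and translation signals.

If DAP never rescues, use inducible dapA depletion.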